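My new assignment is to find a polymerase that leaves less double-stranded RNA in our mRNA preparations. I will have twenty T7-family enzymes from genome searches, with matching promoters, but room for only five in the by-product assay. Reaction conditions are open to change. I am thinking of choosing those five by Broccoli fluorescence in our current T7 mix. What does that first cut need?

It needs pH 6.5 alongside 7.5, properly buffered. Some mined polymerases give roughly two- to sixfold more aptamer signal at 6.5, and little of that boost survives at 7, so our mix alone could undersell them. I'll choose five on their better readings.

Brightness won't tell me about by-products or intact mRNA, and even at 6.5 these enzymes yield less long RNA than T7 at 7.5. I'll transcribe our message at both values, compare equal volumes on a denaturing gel and measure double-stranded RNA separately. T7 stays until a cleaner candidate matches its full-length yield.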